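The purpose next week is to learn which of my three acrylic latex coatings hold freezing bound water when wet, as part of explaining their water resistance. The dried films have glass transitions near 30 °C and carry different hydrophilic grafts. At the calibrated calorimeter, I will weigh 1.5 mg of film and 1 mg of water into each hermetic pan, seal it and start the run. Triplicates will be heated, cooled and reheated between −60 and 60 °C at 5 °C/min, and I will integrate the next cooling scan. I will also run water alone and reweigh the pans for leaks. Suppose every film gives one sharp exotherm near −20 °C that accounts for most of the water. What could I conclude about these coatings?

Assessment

A milligram of clean water in a sealed pan commonly supercools to around −20 °C and then freezes in a burst. Your exotherm would therefore look like ordinary free water, and the water-only pans will probably resemble it. Nucleation is random, so shifts of a few degrees would say little about the grafts.

Could the absence of a second peak mean there is no freezing bound water? Leakage would not mislead you, since you reweigh the pans. Sensitivity is also reasonable: bound water at 2% of film mass is 0.03 mg, releasing several millijoules, which is detectable as a separate peak. However, that is only 3% of your added water, so a main peak accounting for most of the water leaves plenty of room for it. Once the surrounding water freezes, it can also seed connected water within the film, merging both into one event.

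There is also the question of whether the films will be properly wet. You start them dry, and each excursion from 30 to 60 °C and back lasts twelve minutes, giving about 24 minutes above the dry glass transition. Some water will diffuse in, but the first to arrive tends to occupy polar sites and does not freeze. Freezable clusters require further swelling and polymer rearrangement, which can take days in latex films. Three coatings that differ greatly after soaking could thus give identical traces on your schedule.

You could conclude only that most of the water in each pan froze like free water. I am confident that this would neither exclude freezing bound water nor rank water resistance, given the risk of a false negative. Start soaking the films now, until their mass levels off, and blot them just before sealing so that surface water cannot dominate. A separate, colder exotherm would then support freezing bound water, and its absence would carry much more weight.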